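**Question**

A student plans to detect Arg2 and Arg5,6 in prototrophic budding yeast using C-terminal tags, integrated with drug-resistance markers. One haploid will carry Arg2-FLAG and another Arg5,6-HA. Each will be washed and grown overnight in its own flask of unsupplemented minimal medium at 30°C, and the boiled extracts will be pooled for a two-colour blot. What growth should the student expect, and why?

**Model answer**

Missing supplements are the obvious concern, but the background is prototrophic and the drug markers create no nutritional need. The plan also labels two members of one enzyme assembly, and small obstructions can combine to disable such a structure. Together, C-terminal tags on Arg2 and Arg5,6 can cause arginine auxotrophy, despite cleavage that should leave Arg2's partner untagged. Neither known contacts nor success in another genotype would clear a double-tagged strain.

That failure requires both tags in the same living cell. Here each strain carries just one, which is tolerated, and the tagged proteins meet only after boiling. The student should expect normal growth in both flasks, and can harvest, pool and blot as planned.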